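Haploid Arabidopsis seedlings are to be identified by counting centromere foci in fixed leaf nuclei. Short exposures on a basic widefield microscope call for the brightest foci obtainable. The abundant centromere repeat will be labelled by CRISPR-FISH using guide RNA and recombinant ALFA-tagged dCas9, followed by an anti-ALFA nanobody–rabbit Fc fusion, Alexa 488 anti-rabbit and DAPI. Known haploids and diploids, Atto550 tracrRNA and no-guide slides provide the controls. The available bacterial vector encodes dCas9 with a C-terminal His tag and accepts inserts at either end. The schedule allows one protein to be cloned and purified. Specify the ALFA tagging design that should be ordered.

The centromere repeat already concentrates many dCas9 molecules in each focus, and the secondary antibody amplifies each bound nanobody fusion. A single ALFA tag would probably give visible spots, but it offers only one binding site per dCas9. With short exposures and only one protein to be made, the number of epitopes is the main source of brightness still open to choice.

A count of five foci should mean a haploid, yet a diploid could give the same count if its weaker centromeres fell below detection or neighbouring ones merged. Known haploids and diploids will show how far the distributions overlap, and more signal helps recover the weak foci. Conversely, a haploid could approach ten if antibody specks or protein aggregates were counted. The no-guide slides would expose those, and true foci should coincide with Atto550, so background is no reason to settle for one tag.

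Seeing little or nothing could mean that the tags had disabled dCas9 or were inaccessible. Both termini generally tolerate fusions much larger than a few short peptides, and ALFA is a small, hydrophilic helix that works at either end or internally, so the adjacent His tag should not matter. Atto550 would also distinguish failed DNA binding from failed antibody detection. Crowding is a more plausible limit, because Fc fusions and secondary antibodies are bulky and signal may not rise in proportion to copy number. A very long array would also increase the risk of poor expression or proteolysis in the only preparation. These considerations pull in opposite directions, and they would fit a best total of six, twelve or twenty-four equally well. Only trying such proteins can tell them apart, which leaves the choice resting on a small amount of experimental evidence. In fixed nuclei stained for a centromere repeat with these antibody layers, stopping at three tags per end can sacrifice about half the signal available from six per end, and short spacers do not recover it. Going on to twelve per end can give weaker labelling and more background, for reasons that are not established. These numbers are empirical, and some intermediate length might be better still.

Order dCas9 with six tandem ALFA tags at each terminus, twelve in total, keeping the His tag last. Join the copies with five-residue glycine-serine linkers, and vary the codons between repeats to limit recombination. When the protein is ready, inspect both channels in a few dozen known diploid nuclei before scoring seedlings. Faint Atto550 foci would suggest poor DNA binding, whereas clear Atto550 foci with faint green ones would point to the antibody detection.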